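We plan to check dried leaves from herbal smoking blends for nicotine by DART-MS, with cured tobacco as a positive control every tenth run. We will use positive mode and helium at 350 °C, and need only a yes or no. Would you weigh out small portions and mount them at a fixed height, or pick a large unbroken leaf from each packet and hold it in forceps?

I would choose by what the gas can carry away. An exposed, crumbly solid in a hot stream loses particles as well as vapour, and particles that stick downstream keep emitting after the sample has gone. Your tobacco control could seed the inlet every tenth run, making nicotine-free blends look positive.

Take the weighed portions, but enclose them. Even unbroken dried leaves can char and shed, so avoiding powder does not avoid contamination. Fold a 7 cm cellulose filter disc in half twice, load 10 mg into the tip, clamp it closed and set the tip on the gas axis for 30 s. Nicotine gets through the paper, while leaf fragments stay inside. After each tobacco control, run an empty cone and look over the interface for particles.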